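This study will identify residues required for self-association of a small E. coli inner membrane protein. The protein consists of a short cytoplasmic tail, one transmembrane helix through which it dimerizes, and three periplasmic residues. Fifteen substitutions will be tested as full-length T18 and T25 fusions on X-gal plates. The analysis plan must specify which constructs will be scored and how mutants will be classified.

Choice of construct. Full-length fusions can overlook candidates when a protein associates through a periplasmic domain. This is established for E. coli MreC, where certain mutants remain strongly positive until the domain is expressed alone in the cytoplasm. Our protein has no such domain, and its interface is the transmembrane helix. Deleting the anchor would delete the contact under study, so all scoring will use full-length fusions.

Measurement. Both reporter fragments will be attached to the cytoplasmic tail, and both partners will carry the substitution. Independent BTH101 co-transformants will be spotted on selective LB containing 40 µg/mL X-gal and 100 µM IPTG and grown overnight at 30°C. A plate will count only if its wild-type pair is blue and its empty-vector pair is pale.

Classification. Mutants resembling wild type will be recorded as retaining interaction in this assay. Consistently pale mutants will be immunoblotted to check for loss of protein. Those that lose color while accumulating normally will be reported as candidate helix interface mutants.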